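A protein chemist would naturally assume that peroxide will join two neighboring cysteines. Yet pairs buried within a folded protein can stay mostly unjoined for days, while surface pairs react well. The fold probably keeps the oxidant away.

Similarly, one acid treatment usually dissolves curli fibers from cultured bacteria, but can fail in gut tissue, leaving no subunit band on a blot. Debris possibly protects them. In both cases, surroundings seem to override favorable chemistry.

**Worked case**

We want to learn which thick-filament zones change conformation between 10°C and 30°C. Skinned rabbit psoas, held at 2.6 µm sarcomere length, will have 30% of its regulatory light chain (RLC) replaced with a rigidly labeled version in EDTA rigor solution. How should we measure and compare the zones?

Again, some targets are more enclosed than others, and enclosure slows delivery. Beyond about 0.2 µm from the filament center, heads sit among thin filaments, like cysteines within a fold. Their dimness could pass for a structural difference.

One might expect strained, actin-bound heads to swap RLC fastest. Instead, labeling can peak in the central P-zone, largely outside overlap, so access probably wins. Because laboratories report mixed results, compare uniform and zone-by-zone density fits, each convolved with the measured point spread function. Harsher treatment would endanger the structure under study. Instead, record four excitation and emission polarization combinations at each temperature, calculate the intensity-normalized orientation parameter P2, and confirm that zonal differences survive under both density fits.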